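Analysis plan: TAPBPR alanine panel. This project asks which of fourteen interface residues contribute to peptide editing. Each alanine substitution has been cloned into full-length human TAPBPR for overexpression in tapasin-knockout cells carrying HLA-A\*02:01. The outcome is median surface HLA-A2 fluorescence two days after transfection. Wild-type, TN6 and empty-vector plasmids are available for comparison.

The primary analysis will use luminal domains recloned onto the HLA-G transmembrane domain, which lets them reach the surface. Native constructs could conceal editing defects, because even TN6, which cannot bind folded MHC-I, rescues in that format, probably by chaperoning nascent molecules.

We will first run the controls with both anchors and calculate (mutant − vector)/(wild type − vector) within each format. TN6 should score high with the native anchor and near zero as a chimera. If chimeric TN6 still rescues, we will not interpret the panel's scores as a proxy for editing.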